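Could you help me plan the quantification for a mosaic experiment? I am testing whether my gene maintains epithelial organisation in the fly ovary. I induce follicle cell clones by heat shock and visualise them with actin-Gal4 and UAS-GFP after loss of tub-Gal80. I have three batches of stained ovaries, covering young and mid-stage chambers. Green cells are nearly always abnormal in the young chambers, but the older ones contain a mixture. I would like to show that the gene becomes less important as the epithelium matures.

A cell in your experiment turns green whenever Gal4 escapes Gal80. Recombination achieves that by removing Gal80 as the cell becomes homozygous mutant. From stage 6, however, it can also happen with Gal80 still present, probably because the driver becomes too powerful. Older chambers then gain normal green cells, and a constant requirement seems to fade. Support for this comes from a single unquantified observation, so the plan includes your own check.

1. Assign stages to all your images. Keep GFP-based scores from before stage 6, and regard later genotypes as unresolved.

2. Repeat the later stages with clones identified by loss of ubiquitin-driven nuclear GFP or RFP. Your claim depends chiefly on this experiment, because its label does not involve Gal4.

3. Protect that tissue. Draw ovarioles apart with needles, fix them, and only then pipette with 1000 µl tips. Injured patches can look healthy yet lose nuclear GFP, aPKC, Dlg, Crumbs or Par-6 while keeping Armadillo and Bazooka, which makes a convincing false phenotype.

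4. Vet each patch. A twin spot is reassuring unless it is really the naturally bright polar or stalk cells. Lingering GFP or dull adjoining nurse cells is suspicious. Omit patches combining condensed DNA with diffuse nuclear signals. Damage is not always recognisable, so give ovaries that cannot produce clones the same treatment.

5. Measure the green fraction, L, at each stage in matched flies with no FLP, holding temperature, staining and imaging constant. Unshocked siblings can contain spontaneous clones and are a weaker control.

6. Take the corresponding experimental green fraction, G. Estimate the mutant fraction as m = (G − L)/(1 − L), and the falsely labelled share as 1 − m/G. Treat this as approximate, since it requires all mutants to be green and leakage to match between groups.

7. Compare penetrance between the two labelling systems within each stage. If the late mixture disappears with independent marking, mislabelling probably caused your trend. If it holds, a changing requirement deserves investigation.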